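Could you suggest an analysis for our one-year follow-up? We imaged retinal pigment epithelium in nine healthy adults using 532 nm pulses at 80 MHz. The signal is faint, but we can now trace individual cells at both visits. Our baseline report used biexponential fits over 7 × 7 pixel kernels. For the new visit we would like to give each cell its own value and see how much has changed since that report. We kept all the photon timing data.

Reanalyze the baseline first. Combining a cell's photons tends to give longer lifetimes than kernel fitting, possibly because the slow tail becomes measurable. Switching at follow-up could manufacture a year's apparent aging.

Register the visits and apply one mask, omitting cut-off cells and one-pixel borders. Add up the raw decays in each cell, require 300 photons, and use a two-exponential maximum-likelihood fit. Summarize each person using τm = a₁τ₁ + (1 − a₁)τ₂, where a₁ is the fractional amplitude.

Not every lab sees the same behavior, and the supporting data are few. Subtract your original baseline values from the reanalyzed ones to find your own offset. Good fit statistics cannot substitute for this. Refit after thinning to kernel-level counts, and again with a Bayesian estimator, because both choices can alter the gap.

Track individual cells with phasors, since their fitted components will still repeat badly. For histogram h(t), use g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω = 2π × 80 MHz. Judge changes against the disagreement between forward and backward scans, and against short-interval repeat visits if available.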